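Fluorescent gelatin coatings are meant to reveal how much matrix cancer cells digest: the more dark area, the more digestion. Yet some treated cells rip the coating off its glass, probably by pulling harder, and the holes get counted as enzyme activity.

Binding peptides are meant to hold enzymes on mineral particles for reuse. They withstand ordinary washing, but a releasing solution strips off much of the enzyme unless it is well crosslinked. In both cases, an attachment survives preparation and fails a harder challenge.

Exercise.

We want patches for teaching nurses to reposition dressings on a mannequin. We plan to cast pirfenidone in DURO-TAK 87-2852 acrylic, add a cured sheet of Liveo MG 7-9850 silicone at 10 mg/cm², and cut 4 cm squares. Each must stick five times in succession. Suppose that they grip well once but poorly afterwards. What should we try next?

Solution. Two finished layers are joined by contact and then tugged, so the surface tested second may differ from the one tested first. The silicone corresponds to the gelatin or enzyme, and peeling to the cells or releasing solution. It may be sitting on the mannequin. Blaming exhausted tack would lead us to a stickier gel, which could pull away even more readily.

Look for residue, then change the assembly. Unlike the enzyme, this layer is already crosslinked; it probably needs to wet the acrylic before setting. Dry the matrix to under 1% solvent, spread freshly mixed 1:1 silicone directly on it, and cure at 80 °C for 20 minutes. Raise the coat to 15–20 mg/cm², since 10 is borderline for curing, and repeat the five applications, inspecting for transfer after each.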